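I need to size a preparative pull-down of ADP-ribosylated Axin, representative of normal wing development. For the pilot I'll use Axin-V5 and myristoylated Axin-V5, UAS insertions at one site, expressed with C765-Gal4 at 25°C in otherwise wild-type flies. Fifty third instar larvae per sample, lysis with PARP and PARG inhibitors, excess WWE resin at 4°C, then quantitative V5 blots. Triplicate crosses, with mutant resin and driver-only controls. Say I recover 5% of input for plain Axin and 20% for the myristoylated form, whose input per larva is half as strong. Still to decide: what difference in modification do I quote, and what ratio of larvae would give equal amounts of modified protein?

Let's put the amounts per larva on the board. If plain Axin input is 1, we recover 0.05. Myristoylated input is 0.5, so we recover 0.10. Before trusting those ratios, we should ask what else differs between the things we are comparing.

Against a normal wing, the difference is extra Axin, which could inhibit Wingless signalling. That error needn't cancel between constructs, since they differ in abundance and location. However, Axin must exceed a threshold to disrupt patterning, and wing development tolerates a severalfold increase. With a moderate driver like C765 at 25°C and tankyrase-dependent turnover intact, we are probably within that range. Looking at adult wing margins from the same crosses is an easy confirmation.

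Between constructs, does capture efficiency cancel? The myristoyl group could make Axin stickier, but background would have to account for fifteen of the twenty percentage points to erase the difference, and our mutant resin would show that plainly. Excess resin guards against saturation, while the inhibitors limit gain or loss of polymer after lysis. The weaker input is already accounted for because each eluate is divided by its own input, using the same tag. WWE can miss mono-ADP-ribose and very short chains, so our percentages describe capturable poly(ADP-ribosyl)ated Axin. That is also exactly what the preparative run will collect.

So, with clean controls, we quote a fourfold higher modified fraction for myristoylated Axin, measured as WWE recovery of 20% versus 5%. Because there is half as much of that protein, its modified yield per larva is twofold higher. We therefore need two plain Axin larvae for every myristoylated Axin larva, for example 1,000 and 500, scaling buffer and resin to keep the pilot conditions.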